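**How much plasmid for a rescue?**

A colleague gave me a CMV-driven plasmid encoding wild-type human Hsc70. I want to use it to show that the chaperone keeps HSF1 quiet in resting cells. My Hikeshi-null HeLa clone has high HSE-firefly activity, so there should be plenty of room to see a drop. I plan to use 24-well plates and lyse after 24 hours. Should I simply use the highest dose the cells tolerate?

**Accepted answer:** Your insert has no added nuclear localization signal, and your clone lacks Hsc70's import carrier. More DNA will not fix that. The protein will accumulate beside cytoplasmic luciferase while HSF1 sits in the nucleus, so expect higher counts, possibly because the chaperone protects the enzyme.

Fuse on a classical signal, such as the SV40 one, and check nuclear entry by staining. Titrate that against matched untargeted and export-tagged controls, restoring Hikeshi as a separate rescue. At each dose, divide by constitutive firefly readings from parallel wells, then confirm any drop by HSPH1 qPCR.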